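A pharmacologist would naturally assume that removing nine-tenths of a receptor removes most of its signal. With US28, which signals without a ligand, expect about half to remain, probably because a little receptor nearly saturates the machinery downstream. Any output near its ceiling can understate a loss in this way.

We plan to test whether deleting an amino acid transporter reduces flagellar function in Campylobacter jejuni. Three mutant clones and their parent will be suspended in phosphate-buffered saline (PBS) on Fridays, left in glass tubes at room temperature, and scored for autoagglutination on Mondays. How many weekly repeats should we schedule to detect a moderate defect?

Before counting repeats, notice that a graded property is being judged by an outcome given ample time to finish. When reduced activity can reach the same finish, repetition only measures the tie more precisely.

- Receptor abundance corresponds to flagellation.
- The downstream signal corresponds to settling.
- Saturated signalling probably corresponds to tubes clearing even with few flagella.

The transporter could thus look irrelevant however many weekends you spend. The match is imperfect, because receptor expression can be titrated, whereas here you must adjust the assay.

Medium and timing both matter. Mueller-Hinton broth with 0.002% Tween-20 can expose a partial defect at 24 hours that PBS and plain broth conceal, and the gap can fade by 48 hours. Evidence is limited, so pilot all three media in triplicate at OD600 1.0, with an aflagellate control. Set up on Monday and read on Tuesday. Then fix the conditions, and choose the number of repeats from the variation between fresh cultures.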